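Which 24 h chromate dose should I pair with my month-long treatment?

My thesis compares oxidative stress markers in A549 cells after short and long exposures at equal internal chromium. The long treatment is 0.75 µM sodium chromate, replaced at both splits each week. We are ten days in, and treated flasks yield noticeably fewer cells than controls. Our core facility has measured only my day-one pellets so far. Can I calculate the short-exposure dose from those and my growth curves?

Send the facility pellets from your ongoing cultures, and fit the short dose to those. Collect at weeks two and three to confirm a plateau, keeping density, medium volume and time since dosing identical.

A growth-based calculation will predict accumulation, particularly with your lower yields. However, passaged A549 cells can hold steady at around a third of their day-one chromium even while growing less and receiving fresh chromate. You may need only about 0.25 µM.

Convert each pellet's chromium to a concentration by dividing by cell count times mean cell volume, and subtract the untreated value. Then use 0.75 µM × plateau concentration / day-one concentration as your first guess. If that comes out near 0.25 µM, try 0.1, 0.15, 0.25, 0.4 and 0.75 µM at the long treatment's harvest density and interpolate. Don't skip this, because the ratio has little independent support and may partly reflect density.

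Verify with sister flasks at the end. Sampling a day after feeding and just before refeeding checks for peaks, while spent medium shows any depletion.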